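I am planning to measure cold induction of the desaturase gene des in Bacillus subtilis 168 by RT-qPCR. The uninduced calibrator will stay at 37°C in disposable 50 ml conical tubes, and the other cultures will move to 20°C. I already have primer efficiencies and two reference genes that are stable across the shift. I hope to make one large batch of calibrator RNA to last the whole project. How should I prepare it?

Grow that batch in glass, and find out whether your conical tubes give the same baseline before using them for anything else. Every fold change will be divided by this calibrator, so unnoticed induction in it would shrink them all.

The concern comes from Rhodococcus equi, where some plastics raise vapA mRNA dozens of times at a temperature that normally keeps it low. That evidence is narrow and establishes nothing about des, so treat the vessel as a variable to test.

1. Specify glass for the starters in your written protocol.
2. Split three independent starters between glass tubes and several conical tubes from each lot you own. Match shape, fill, closure and shaking as closely as possible.
3. Grow them at 37°C to the same phase, and stabilize the RNA before the cells cool.
4. Normalize des to your two reference genes, and express each plastic culture relative to glass.

Accept only lots that agree with glass within replicate variation, and record their numbers. Test new deliveries too, since one catalog number can cover lots that behave differently.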